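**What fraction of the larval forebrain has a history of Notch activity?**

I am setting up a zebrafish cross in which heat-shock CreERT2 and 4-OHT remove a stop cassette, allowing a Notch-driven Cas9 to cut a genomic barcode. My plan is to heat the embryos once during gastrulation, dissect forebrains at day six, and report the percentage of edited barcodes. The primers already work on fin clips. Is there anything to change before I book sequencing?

**Best answer:** That percentage would probably be a large undercount, because cells that never lost the stop cassette stay unedited whatever Notch does. Expect one shock to edit around 20% of brain barcodes where dense pulsing reaches around 80%. A couple of extra, widely separated shocks adds little, probably because each supplies CreERT2 only briefly.

Keep your early shock, using 37°C for 35 minutes at 8 hours post-fertilization (hpf), and leave the embryos overnight in 10 µM 4-OHT at 28.5°C. At 24 hpf, give each carrier its own PCR tube containing 100 µl of 10 µM 4-OHT in embryo medium. The crucial addition is 16 thermocycler rounds of 37°C for 25 minutes and 28.5°C for 45 minutes, with the lid unheated. Replace the drug after round four. Near 48 hpf, transfer to dishes of 10 µM 4-OHT for four hours, then wash.

Survival should be little affected, but deletions get longer, so keep short amplicons and report how many cannot be mapped. These expectations rest on little data. Check editing and day-six survival against once-shocked siblings.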